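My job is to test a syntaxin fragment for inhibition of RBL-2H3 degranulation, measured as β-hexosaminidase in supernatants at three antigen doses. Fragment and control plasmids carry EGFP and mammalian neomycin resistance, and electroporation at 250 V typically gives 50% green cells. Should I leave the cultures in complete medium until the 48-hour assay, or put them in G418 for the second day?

Leaving them alone is gentler, but it means taking one reading from a population that is only partly treated. The members that an intervention skips keep the function going, and the intervention looks feeble.

I remember a coverage problem in zebrafish, where heat shock and a drug unlock the editing of DNA barcodes. One shock sounds sufficient because the switch is permanent, yet most barcodes remain unedited, probably because each pulse switches few cells.

My electrical pulse also leaves plenty of cells unchanged. Even a fragment that abolished secretion would only halve the release from a well, and a moderate inhibitor might vanish into the scatter.

The fish remedy is more pulses. Mine depends on a fact about RBL-2H3 that I couldn't have guessed from stable-line schedules: just 24 hours of G418 can take a half-positive culture to almost nine-tenths positive.

So I'll select. The first day stays drug-free, then fragment and control both get 0.6 mg/ml from 24 to 48 hours. I should expect only about 60% of the unselected yield, so I'll start with twice the cells. After washing, I'll check the green fraction by flow and use equal numbers of live cells at each antigen dose.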